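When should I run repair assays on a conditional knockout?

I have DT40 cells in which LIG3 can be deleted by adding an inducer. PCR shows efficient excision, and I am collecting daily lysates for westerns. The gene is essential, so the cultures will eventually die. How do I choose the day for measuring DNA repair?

Choose it by ligation activity, which collapses by days 2 to 3. The band outlasts the onset of apoptosis, around day 4.

Each day, incubate whole-cell extract with linearized plasmid, run a gel, and compare products/(products + linear substrate) with diluted control extract. This reaction mainly reports LIG3, although LIG1 and LIG4 support repair inside cells. Measure repair once joining bottoms out and before apoptosis rises, usually on days 3 to 3.5, even with a visible band. Results differ between labs, so confirm that window in your cultures.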